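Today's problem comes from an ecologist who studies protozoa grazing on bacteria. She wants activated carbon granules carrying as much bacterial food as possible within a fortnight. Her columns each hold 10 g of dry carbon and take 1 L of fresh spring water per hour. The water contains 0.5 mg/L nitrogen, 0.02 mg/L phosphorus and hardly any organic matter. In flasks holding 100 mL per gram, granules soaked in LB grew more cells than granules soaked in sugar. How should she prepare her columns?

She should probably use sucrose, and the reason is the amount of water each gram meets. Her flask offered just 0.002 mg phosphorus per gram, so the sugar-fed bacteria soon ran short, while LB brought its own. A column keeps delivering minerals while sucrose stays adsorbed. That can give several times more biofilm than LB.

First, and most importantly, calculate cumulative supply as concentration × flow × time ÷ dry carbon mass. Eight days brings 192 L past 10 g, giving 9.6 mg nitrogen and 0.38 mg phosphorus per gram.

Second, compare that with demand. At a molar C:N:P ratio of 100:10:1, 10 mg substrate carbon needs about 1.2 mg nitrogen and 0.26 mg phosphorus. This assumes complete consumption and probably overstates the need, so she has enough. Had she fallen far short, she could increase the flow.

Third, shake each dry gram in 50 mL of sterile 0.48 g/L sucrose for 24 hours at room temperature. Confirm uptake as the fall in dissolved organic carbon concentration × volume ÷ dry mass, aiming for about 10 mg per gram. Don't substitute acetate, which adsorbs poorly, or glucose, of which about half can wash off.

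Fourth, rinse briefly, pack the columns and run the water through once. It supplies both the bacteria and the minerals.

Fifth, harvest around day eight, treating that timing as approximate. Expect a low-diversity film, generally sparser than a mature filter's, that resembles the film on unloaded carbon by about two months.

Finally, sonicate granules and count cells by flow cytometry per dry gram, alongside an unloaded column. Keep extraction identical, because one sonication may release less than half the cells.

This guidance rests on one groundwater and may fail with recirculation or water almost devoid of either element. A small flowing LB column would let her check it.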